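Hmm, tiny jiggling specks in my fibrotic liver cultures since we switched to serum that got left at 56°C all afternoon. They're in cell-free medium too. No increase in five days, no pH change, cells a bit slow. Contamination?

Probably not. The specks are most likely protein, lipoprotein and calcium phosphate precipitates from the overheated serum, jiggling by Brownian motion. Ordinary bacteria would usually have multiplied, clouded the medium or shifted the pH within five days. Heat inactivation takes only 30 minutes, and a whole afternoon also damages growth factors, which would explain the sluggish cells.

I'd retire that bottle and make fresh medium with properly handled serum, ideally from the same lot. Rinse the cultures gently with warm medium and refeed. The specks should thin out over a couple of changes, and growth should pick up within several days. Spinning or filtering the old serum would remove particles but would not restore its activity.

A few checks will settle it:

- Watch the specks at 400x under phase contrast. Precipitates vary in size and tremble in place, whereas uniform rods, chains or sustained swimming suggest bacteria.
- Incubate cell-free medium with the suspect serum, with good serum and with no serum at 37°C for three to five days. Leave out antibiotics, which can mask a low-level infection. Stable specks only with the suspect serum point to precipitate. Warmth can produce more precipitate, so check any increase on blood agar or in tryptic soy broth.
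- If growth stays slow in good serum, run a mycoplasma PCR on medium that has been on the cells for two or three days. Mycoplasma would not be visible as specks, but it can slow growth without changing the pH.

If anything grows or the PCR is positive, discard the affected cultures and medium and restart from frozen stock or a fresh isolation. Otherwise, keep the cells, but repeat any proliferation, collagen or α-SMA measurements made in that serum, since serum quality affects fibrogenic readouts. Freezing the replacement in 50 mL aliquots will keep the next mishap from costing a whole bottle.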